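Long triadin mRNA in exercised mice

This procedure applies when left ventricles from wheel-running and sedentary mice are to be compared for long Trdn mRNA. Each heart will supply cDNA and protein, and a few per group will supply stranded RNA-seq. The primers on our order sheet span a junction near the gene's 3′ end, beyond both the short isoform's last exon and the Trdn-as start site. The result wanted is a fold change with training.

1. **Treat the late exons as shared, and inspect them in your stranded reads before using these primers.** Normal mouse heart makes a separate sense RNA that starts beside the Trdn-as promoter and splices onto them. In both groups, look for an unannotated exon that sends splices to later Trdn exons and receives none from earlier ones. The listed primers count this RNA along with the long mRNA, so their fold change could reflect either.

2. **Fix the landmarks.** Map the short isoform's terminal exon, and define the promoter from heart open chromatin, H3K4me3 and H3K27ac. Replacement primers have to avoid both the short mRNA and the internal RNA.

3. **Blot both groups for triadin.** The internal RNA has no open reading frame, and late exons give reads even when the long protein is undetectable. The blot tells you which isoform is being made.

4. **Try a pair that crosses the promoter.** Put the forward primer in a host exon before it and the reverse in a later exon, past the promoter, that short triadin lacks. The internal RNA has no site for the forward primer. Don't assume a wholly upstream pair will do, because polymerase pauses around exons 8–9 and an assay there might count prematurely ended RNAs.

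5. **Validate that pair.** Run a sample with confirmed long protein beside one with the internal RNA but no long protein. Look for clear amplification in the first and little or none in the second. Until then, the design is only a candidate.

6. **Don't try to rescue the old pair.** Melt curves, product sequencing and strand-specific reverse transcription cannot separate identical products from same-strand RNAs. Nor can you subtract a fixed background, since the overestimate is of unknown size and some signal may be full length.

7. **Report the training effect from the validated pair, alongside the blot.** Label any results from the old pair as combined 3′-exon signal.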